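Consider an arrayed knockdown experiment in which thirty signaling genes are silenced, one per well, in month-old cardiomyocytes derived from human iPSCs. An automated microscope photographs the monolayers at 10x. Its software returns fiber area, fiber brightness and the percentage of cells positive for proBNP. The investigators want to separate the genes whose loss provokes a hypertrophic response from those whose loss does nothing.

Measure NPPA and NPPB mRNA for every knockdown before declaring any inert. The reason follows from how each number arises.

Fiber area counts pixels classified as fibers, and brighter fibers need not occupy more pixels. Endothelin-1 can brighten them by about a third while detected area falls by a fifth. The proBNP percentage counts cells above a brightness cutoff, so induction that leaves cells below it goes uncounted. Both readouts can thus miss a severalfold transcript rise.

In qPCR, product roughly doubles each cycle, so starting template is proportional to 2^−Cq. Subtracting the mean Cq of two reference genes corrects for input and gives ΔCq. Dividing by the nontargeting control gives fold change = 2^−(ΔCq knockdown − ΔCq control). A two- to fivefold rise becomes a measurable shift of 1 to 2.3 cycles.

Use four or five differentiations. Accept a negative only when endothelin-1 and 10 nM bryostatin-1 both register and both transcripts' upper confidence limits fall below a threshold set from control noise. This reasoning extends limited evidence from compounds, so pilot it under your transfection conditions.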